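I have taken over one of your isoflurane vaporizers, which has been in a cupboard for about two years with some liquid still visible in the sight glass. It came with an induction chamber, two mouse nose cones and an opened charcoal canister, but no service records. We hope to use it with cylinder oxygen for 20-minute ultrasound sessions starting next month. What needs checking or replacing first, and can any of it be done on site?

Book a professional service and output check now, because seals can deteriorate and calibration is unknown. A visiting technician can usually leak test the system and verify output with an agent analyzer on site. A sticking dial, discolored liquid, internal leak or failed calibration generally means a workshop overhaul, so ask about an exchange unit if time is short.

Keep it upright, confirm that it is labeled for isoflurane, and drain the old liquid in a fume hood as chemical waste. Refill with fresh isoflurane and allow the wick to soak as the manual directs. Never put water or cleaners inside.

Replace the charcoal canister, record its starting weight, and weigh it after each session, discarding it at the stated gain, commonly 50 g. Replace cracked tubing, chamber gaskets and nose cone diaphragms. Wash the chamber with mild detergent, since alcohol crazes acrylic. You will also need a secured cylinder, oxygen regulator and flowmeter, with fittings free of grease, and a way to shut off the unused cone.

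Once it passes, induce with 3 to 4% at about 1 L/min and maintain with 1 to 2% at 0.5 to 1 L/min. Have eye lubricant, a heated platform and warm gel ready, because mice cool considerably in 20 minutes.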